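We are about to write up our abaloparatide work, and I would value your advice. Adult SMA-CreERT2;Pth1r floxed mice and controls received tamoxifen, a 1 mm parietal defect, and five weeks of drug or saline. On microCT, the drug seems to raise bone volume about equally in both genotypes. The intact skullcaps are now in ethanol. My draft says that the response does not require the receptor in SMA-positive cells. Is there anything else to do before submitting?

Hold that sentence until you have sectioned the skullcaps. Well over half of the new bone in these defects typically grows on the dural side, whose cells mostly keep their receptor with this Cre. Their response, together with old bone, could conceal a substantial deficit elsewhere.

First confirm where recombination occurs, using injured reporters and identical tamoxifen timing. Commit to those locations as the main histological endpoints before unblinding, and disclose that this analysis followed the scans.

Decalcify, cut sagittally through the middle of each hole and stain with hematoxylin and eosin. Use a constant flank of 0.5 mm, widened if growth continues past it. Following cement lines, staining and collagen orientation, measure three areas of new bone: atop the outer cortex, projecting from the cut edge and below the inner cortex. With one mean per animal per location, test the genotype-by-drug interaction at each.

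A blunted response confined to labeled locations would overturn your draft's conclusion. Evidence that histology is more sensitive here is still modest, so show confidence intervals for both readouts.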